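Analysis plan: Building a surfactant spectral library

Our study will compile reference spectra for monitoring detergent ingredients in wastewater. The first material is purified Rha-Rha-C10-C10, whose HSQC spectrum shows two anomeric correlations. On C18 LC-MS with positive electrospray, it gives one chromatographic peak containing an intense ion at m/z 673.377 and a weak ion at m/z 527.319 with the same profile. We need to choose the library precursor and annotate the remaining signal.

We will select m/z 673.377 as the sodiated precursor and annotate m/z 527.319 as an in-source fragment formed by loss of a rhamnosyl residue, 146.058 Da. Taking the heavier ion as the parent is unsafe when it is a faint companion of a coeluting mono-rhamnolipid, because electrospray can apparently add a sugar too. In this material, however, NMR establishes two rhamnoses before any ionization, and the dominant ion agrees. The ordinary fragment interpretation holds, so the library will receive one di-rhamnolipid entry without further source experiments.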